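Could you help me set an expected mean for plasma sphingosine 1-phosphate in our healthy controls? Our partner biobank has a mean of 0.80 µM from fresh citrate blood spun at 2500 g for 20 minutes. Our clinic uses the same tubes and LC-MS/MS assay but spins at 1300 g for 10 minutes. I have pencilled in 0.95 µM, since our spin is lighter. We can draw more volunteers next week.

The biobank's 20 minutes at 2500 g catches my eye, because such a spin can itself raise S1P slightly, perhaps through release from compressed red cells. Your mean could therefore be lower than theirs. Findings differ among laboratories, so test this next week.

1. Divide each volunteer's fresh blood between the two protocols and spin immediately.
2. Count platelets in both plasmas. Your setting can remove most of them, but clearance varies between labs for unknown reasons. Expect a large S1P excess only if your plasma is platelet-rich.
3. If many remain, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing, and recount.
4. Once both preparations are confirmed platelet-poor, pencil in 0.9 × 0.80 = 0.72 µM. That multiplier is only a guess.
5. Replace it with exp(mean(ln(clinic/biobank))) from your pairs. Calculate a confidence interval on the log ratios and exponentiate its limits.
6. Multiply 0.80 µM by the measured factor, after confirming that both sites handle citrate dilution alike.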